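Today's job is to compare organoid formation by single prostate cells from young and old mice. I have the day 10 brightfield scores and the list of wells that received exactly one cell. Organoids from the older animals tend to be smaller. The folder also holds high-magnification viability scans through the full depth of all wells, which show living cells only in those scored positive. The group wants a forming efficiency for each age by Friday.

Smaller organoids make me wonder whether some clones escaped notice. When that happens, a difference in growth looks like a difference in frequency, and I need to replate all wells into a colony assay. Here, however, the scans found nothing alive in the negative wells, so there are no hidden clones to recover. The brightfield scores stand. I will divide organoid-positive wells by single-cell wells for each mouse, compare the ages with mice as replicates, and describe organoid size separately.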